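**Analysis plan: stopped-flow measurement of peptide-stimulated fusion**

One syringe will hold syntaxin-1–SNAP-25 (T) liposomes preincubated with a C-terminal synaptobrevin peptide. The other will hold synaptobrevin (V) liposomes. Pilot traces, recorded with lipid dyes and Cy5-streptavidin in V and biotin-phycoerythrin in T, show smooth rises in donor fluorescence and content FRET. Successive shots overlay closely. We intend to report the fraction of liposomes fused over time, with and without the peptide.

**Primary comparison.** Every condition will be measured in two labeling orientations before any amplitude is called fusion. Peptide-stimulated lipid and content signals can fall sharply when the probes change sides. This is a property of the sample, so rapid mixing, shot averaging and leakage protection will not reveal it. Its mechanism remains unsettled, and we must determine its size in our own membranes.

**Samples.** V1 and T2 will contain Cy5-streptavidin and 1.5 mol% each of Marina Blue-PE and NBD-PE. T1 and V2 will contain biotin-phycoerythrin. Content probes will be loaded at 4 µM, with protein:lipid at 1:600.

**Acceptance.** Corresponding batches must agree in size, incorporated protein, lipid concentration and probe spectra with and without detergent. Mismatched batches will be remade, because they could mimic an orientation effect.

**Acquisition.** V1 + T1 and V2 + T2 will be recorded in the same session, at final concentrations of 0.25 mM lipid per population and 5 µM unlabeled streptavidin. The competitor will be omitted for content detergent calibration. Independent preparations will be the replicates. If available, a reaction containing Munc18-1, Munc13-1, NSF and αSNAP will provide a reference expected to be nearly symmetric.

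**Calibration.** For both membrane types and several dye densities, we will calculate E = 1 − F/F₀ from dilution-corrected donor intensity before (F) and after (F₀) detergent. The baseline-subtracted, normalized signal for one equal-sized fusion round from density x is [E(x) − E(x/2)]/E(x), about 15–20% with our labeling. Each content probe will also be titrated against the other to establish how their ratio affects brightness.

**Decision rule.** The orientations will be presented separately. If their difference exceeds variation among preparations, we will report fluorescence changes only, consider lipid transfer or uneven participation, and derive no fused fraction from either trace or their average. If they agree and content mixing is present, we will estimate fusion using the calibrations.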